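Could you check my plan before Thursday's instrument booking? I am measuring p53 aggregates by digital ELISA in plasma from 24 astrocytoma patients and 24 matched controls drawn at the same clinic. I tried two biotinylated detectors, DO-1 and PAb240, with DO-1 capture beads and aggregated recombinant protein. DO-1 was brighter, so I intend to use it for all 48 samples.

Spend Thursday running both detectors on ten patients and ten controls, with blanks. Then commit to whichever tells the groups apart while controls sit near the blank, even if it is fainter.

That will probably be PAb240, whose binding site appears only when p53 unfolds. Your recombinant test rewards brightness and cannot show what normal plasma contributes. With DO-1 on both sides, controls also light up, most likely because ordinary p53 dimers and tetramers bind it twice. Experience with this assay is limited, so confirm the separation in your remaining samples.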